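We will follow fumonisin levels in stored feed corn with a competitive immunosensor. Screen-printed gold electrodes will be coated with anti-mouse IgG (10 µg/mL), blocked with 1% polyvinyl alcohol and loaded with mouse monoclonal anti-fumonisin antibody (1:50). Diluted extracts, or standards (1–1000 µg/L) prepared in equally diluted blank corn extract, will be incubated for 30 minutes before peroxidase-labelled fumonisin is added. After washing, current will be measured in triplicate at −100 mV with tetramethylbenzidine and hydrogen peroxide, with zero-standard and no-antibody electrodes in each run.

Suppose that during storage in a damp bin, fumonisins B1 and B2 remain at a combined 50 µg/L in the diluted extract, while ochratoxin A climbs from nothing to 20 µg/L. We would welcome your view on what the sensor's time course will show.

Let's trace where the current comes from. We are reducing tetramethylbenzidine that has been oxidised by the peroxidase left after washing. More fumonisin means less bound label and less current, so ochratoxin could mimic a rise by occupying the antibody or suppressing that chemistry.

Could it occupy the antibody? Fumonisins are long aminopolyol chains with tricarballylic acid esters, whereas ochratoxin A is a chlorinated dihydroisocoumarin linked to phenylalanine. We have roughly 70 nM fumonisin and 50 nM ochratoxin, so even a 10% shift would need cross-reactivity above roughly 10%. That is implausible for such different structures. Even 1% would add only about 0.2 µg/L.

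Could it affect the readout? Its phenol oxidises at potentials far above −100 mV, and this trace amount is washed away before we add substrate. If we had ochratoxin but no fumonisin, we would expect the full zero-standard current.

We might also wonder whether mouldy corn drifts away from our blank matrix, through acidity or fungal enzymes. That would have to alter binding in the diluted extract, since washing removes soluble interferents before the reading. It is unlikely to dominate, though spiking a late sample would check it if spoilage becomes heavy.

We should see an essentially flat time course, with steady current corresponding to about 50 µg/L, subject to the antibody's relative response to B1 and B2. The sensor will correctly report unchanged fumonisins, and we would need a separate assay to see the ochratoxin accumulating.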